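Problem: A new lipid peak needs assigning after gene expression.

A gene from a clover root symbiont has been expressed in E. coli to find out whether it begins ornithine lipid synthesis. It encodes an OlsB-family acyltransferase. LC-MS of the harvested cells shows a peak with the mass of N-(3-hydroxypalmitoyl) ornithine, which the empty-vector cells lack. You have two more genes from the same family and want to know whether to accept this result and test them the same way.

A lipid accumulates in an expression strain when the new enzyme can draw its substrates from the host. This can fail with adenylating enzymes, such as GH3-like proteins, possibly because the free fatty acid they need is scarce in E. coli. Those candidates belong in a lysate assay with ATP, Mg²⁺, the amino acid and detergent-dispersed fatty acids, both plain and hydroxylated.

Your protein, however, is an OlsB. It takes its chain from acyl-ACP, which growing cells continually supply, so screening in living cells is appropriate. Carry on as planned.

1. Check the peak against [M−H]⁻ 385.307 or [M+H]⁺ 387.322, and confirm the ornithine head group by fragmentation.
2. Look for diacylated lipid too, since host enzymes may add some second chain.
3. Express the other two genes alongside an empty-vector culture, make Bligh–Dyer extracts of the cells, and analyse them identically.

If the fragments agree, accept the peak as evidence of ornithine N-acylation. Where possible, delete the gene in the symbiont to confirm its native role.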